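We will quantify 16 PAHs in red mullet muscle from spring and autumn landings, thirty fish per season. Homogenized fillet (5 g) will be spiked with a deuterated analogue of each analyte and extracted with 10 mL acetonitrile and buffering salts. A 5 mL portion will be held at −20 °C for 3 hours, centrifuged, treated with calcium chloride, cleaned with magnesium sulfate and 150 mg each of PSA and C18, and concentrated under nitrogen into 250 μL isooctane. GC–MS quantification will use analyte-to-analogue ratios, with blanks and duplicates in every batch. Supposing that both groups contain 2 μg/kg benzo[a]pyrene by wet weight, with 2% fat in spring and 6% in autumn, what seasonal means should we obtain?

Both seasonal means should be about 2 μg/kg wet weight, differing only by sampling and analytical scatter.

The autumn portions contain about 0.3 g of fat against 0.1 g in spring, so more benzo[a]pyrene may stay in the lipid or be lost during freezing and sorbent clean-up. However, its deuterated analogue is added before extraction and partitions almost identically. If absolute recovery were, say, 80% in spring and 50% in autumn, both compounds would fall together and their ratio would be unchanged. A bias would require the native compound to be trapped where the spike cannot reach, which is unlikely in homogenized muscle extracted with acetonitrile.

Losses should also leave enough signal. Each portion contains 10 ng, and carrying half into 250 μL gives about 20 ng/mL at full recovery, or 10 ng/mL at half recovery, both measurable by selected-ion GC–MS.

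We will therefore report the ratio-based wet-weight means without further recovery correction. Smaller analogue peaks in autumn would indicate lower recovery that has already been accounted for.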